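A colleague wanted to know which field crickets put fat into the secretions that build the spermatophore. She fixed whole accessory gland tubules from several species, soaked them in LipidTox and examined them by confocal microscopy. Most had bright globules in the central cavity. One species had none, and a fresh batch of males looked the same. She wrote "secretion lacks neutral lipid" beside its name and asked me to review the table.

That entry should read "unknown". One species' fixed tubule wall can exclude dye that its relatives admit, and extra males simply repeat the obstruction. She should cut fresh fixed tubules open, restain them, check that secretion remains, and image beside the cut. A brightly staining species, cut alongside, will show whether globules survive handling. If lipid-stained globules appear, the entry becomes "present". It becomes "absent" only if exposed secretion stays negative with both LipidTox and a chemically different dye, and differential interference contrast shows no comparable globules.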